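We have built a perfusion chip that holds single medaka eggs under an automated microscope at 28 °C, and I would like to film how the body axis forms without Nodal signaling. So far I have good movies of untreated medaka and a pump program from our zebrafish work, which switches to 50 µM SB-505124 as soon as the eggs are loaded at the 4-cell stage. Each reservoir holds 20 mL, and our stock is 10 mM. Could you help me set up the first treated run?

Movies of Nodal loss come from embryos that receive the inhibitor before Nodal acts and then stay intact long enough to show defects. Zebrafish manage this when dosed during cleavage, but medaka exposed before the blastula stage have been reported to disintegrate. Your program could therefore fill the chip with debris.

Load the eggs with their chorions on and perfuse inhibitor-free medium through clean tubing. Make the valve switch manual, and trigger it only when the camera shows blastulae (stages 10–11, about 6–8 hours after fertilization), before gastrulation. Eggs sharing a channel must all have reached that stage.

Then perfuse 7.5 µM continuously. Your reservoir needs 20 mL × 7.5 µM ÷ 10,000 µM = 15 µL of stock. Run siblings in a solvent channel, and image every 5 minutes until about 45 hours. Expect missing somites, severe central nervous system defects and frequent cyclopia.

Evidence for these conditions is limited, and tubing can absorb drugs, so pilot the chip, counting disintegration separately. If defects are weak, adjust the concentration and keep the blastula start.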